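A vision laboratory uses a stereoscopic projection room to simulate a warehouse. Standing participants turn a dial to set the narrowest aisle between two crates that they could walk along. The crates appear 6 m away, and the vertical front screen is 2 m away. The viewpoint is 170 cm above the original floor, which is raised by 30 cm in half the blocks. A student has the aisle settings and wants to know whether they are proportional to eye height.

**1. What is the usual calculation, and why can it mislead?**

One normally divides the widths by 170 and 140 cm, which assumes that perceived eye level coincides with the vanishing point. It can lie well to either side vertically and move up with the floor, making successful scaling look incomplete.

**2. What should the student measure?**

Under unchanged viewing conditions, with aisle width fixed, each participant adjusts a horizontal line at the crates' depth to apparent eye level. The student averages six to ten settings per floor, balancing high and low starts. If h is the on-screen height above the crates' base in that condition, subjective eye height is H = h × 6/2. Each aisle setting is divided by its matching H.

**3. Should this ratio replace the geometric one?**

No, both belong in the report, because scaling to subjective height is still a hypothesis. The student should compare each across floors within participants, using confidence intervals. Scaling predicts no change, although cues such as floor texture may leave a difference.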